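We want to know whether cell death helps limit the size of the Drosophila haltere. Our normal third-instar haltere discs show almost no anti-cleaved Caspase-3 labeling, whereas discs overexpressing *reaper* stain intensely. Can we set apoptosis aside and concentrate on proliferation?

Ordinarily a bright positive control would validate a negative result, but this antibody can detect forced death while missing normal death. First stain separate sibling discs in parallel for Caspase-3 and cleaved Dcp-1, starting the latter at 1:200. Compare positive pixels divided by total pixels in matching regions. Dcp-1 can reveal otherwise missed death in eye discs, but results vary between labs and may not extend to halteres, so test your own normal discs. If both are blank, report little detectable apoptosis, without ruling it out.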